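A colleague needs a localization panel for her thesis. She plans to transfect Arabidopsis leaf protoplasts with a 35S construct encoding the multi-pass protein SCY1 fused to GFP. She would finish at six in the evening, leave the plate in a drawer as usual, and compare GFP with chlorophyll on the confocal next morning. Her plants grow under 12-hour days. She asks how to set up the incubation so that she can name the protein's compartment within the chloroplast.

The drawer is the step to change. Overexpressed SCY1-GFP enters chloroplasts in darkness but stalls before associating with thylakoids, so her panel would show a thylakoid protein in the stroma. Light may supply energy for insertion, or excess fusion may overwhelm the targeting machinery in darkness. The cause is unsettled, but the remedy works for this fusion.

She should incubate the transfected cells in 1 ml of W5 solution for 12 hours under growth chamber lights, during the donor plants' day. This takes overlap with chlorophyll from essentially none to nearly complete. No optimal intensity is established. To keep her evening transfections, she can raise plants on a separate, reversed cycle of 12 hours dark and 12 hours light. Five hours of light after a dark night is a less certain substitute.

She should include SSU-GFP as a stromal control and TIC20-mCherry as an envelope marker, and spectrally unmix GFP from chlorophyll. Overlap shows association without proving insertion. My recommendation is to make the panel and assign the compartment from illuminated cells.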